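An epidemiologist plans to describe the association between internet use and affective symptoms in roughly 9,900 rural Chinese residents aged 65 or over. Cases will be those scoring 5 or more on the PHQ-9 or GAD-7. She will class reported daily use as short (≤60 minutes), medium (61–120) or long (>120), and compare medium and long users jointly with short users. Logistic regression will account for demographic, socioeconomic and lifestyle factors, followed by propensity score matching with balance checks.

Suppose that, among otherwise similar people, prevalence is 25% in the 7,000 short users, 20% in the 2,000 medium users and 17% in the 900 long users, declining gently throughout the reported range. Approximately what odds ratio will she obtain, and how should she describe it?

The medium group contributes about 400 cases and the long group about 153, giving 553 among 2,900 people, or 19.1%. Their odds are 553/2,347, or 0.236, against 0.25/0.75, or 0.333, for short users. The ratio is about 0.71.

Merging everyone above 60 minutes would mislead if risk turned upward among the heaviest users, because the larger medium group could mask that rise. Here, however, prevalence falls throughout the reported range. The separate odds ratios are about 0.75 for medium use and 0.61 for long use, so the pooled figure fairly summarises two associations that point the same way.

Since the stated prevalences apply to otherwise similar people, regression and well-balanced matching should give much the same estimate. The group sizes imply a 95% confidence interval of roughly 0.63 to 0.79, probably somewhat wider after adjustment or matching. With a common outcome, the odds ratio lies further from 1 than the prevalence ratio, which is about 0.76, so she should word the result in terms of odds.

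She will obtain an odds ratio of about 0.7. She should report that, among these older rural residents, using the internet for more than an hour a day is associated with roughly 30% lower adjusted odds of at least mild depressive or anxiety symptoms, compared with an hour or less.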